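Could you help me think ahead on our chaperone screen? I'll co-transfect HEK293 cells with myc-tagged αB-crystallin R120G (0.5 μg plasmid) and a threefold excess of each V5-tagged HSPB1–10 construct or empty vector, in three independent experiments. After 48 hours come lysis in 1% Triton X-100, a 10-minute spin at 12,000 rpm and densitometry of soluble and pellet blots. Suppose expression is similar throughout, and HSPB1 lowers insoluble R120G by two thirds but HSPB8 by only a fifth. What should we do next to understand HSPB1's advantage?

Your blots report how much myc-tagged protein sediments after Triton extraction. A smaller pellet could reflect degradation, loss of aggregate-laden cells or a shift into smaller assemblies. With similar total R120G, the first two are unlikely to explain a two-thirds drop, and the missing material should appear in the supernatant. Small aggregates could also remain there, so solubility does not establish refolding. Without any protection, though, the partition should resemble empty vector, so HSPB1 is doing something substantial.

The V5 tag could affect the ranking, since the termini help these proteins assemble. However, it is short, HSPB1 evidently works with it, and it would have to selectively remove most of HSPB8's activity to create this gap. That seems unlikely, and untagged versions can simply accompany the follow-up.

The likeliest explanation is co-assembly. HSPB1 readily exchanges subunits with αB-crystallin, so an excess can dilute R120G into soluble mixed oligomers. HSPB8 forms these less readily and works largely with BAG3 and HSP70.

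I would therefore test co-assembly next. Compare HSPB1 and HSPB8 by co-immunoprecipitation with R120G and by native gels or size exclusion, then titrate the plasmid ratio and try phosphomimetic HSPB1, which alters oligomerisation. Expect HSPB1 to co-migrate with R120G in defined oligomers, with rescue depending on their ratio and fewer inclusions by microscopy. Wild-type HSPB5, already in your panel, should rescue similarly if subunit dilution is the mechanism. Adding BAG3 will show whether HSPB8 is limited by its partner.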